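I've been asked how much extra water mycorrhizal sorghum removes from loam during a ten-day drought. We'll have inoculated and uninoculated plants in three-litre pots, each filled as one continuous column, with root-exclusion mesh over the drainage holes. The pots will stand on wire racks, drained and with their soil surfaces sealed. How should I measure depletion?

Evaporation could be mistaken for uptake, but the sealed surfaces make it minor.

Mesh against drying loam does remind me of a trap, in which a divider restricts the control and the treatment gets credit for overcoming it. In compartment experiments, loam can lose contact with the mesh, probably by shrinking, and strand water that hyphae apparently reconnect. That requires soil water on the far side of the mesh from the roots. Beyond my mesh there's only a rack and air. Every route from soil to root already runs through undivided loam.

Ordinary weighing will do. I'll water all pots alike, let them finish draining, record starting weights and reweigh at the same hour daily. Then I'll subtract mean control loss from mean inoculated loss and report it with its confidence interval and the plant sizes. There is no barrier to calibrate.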